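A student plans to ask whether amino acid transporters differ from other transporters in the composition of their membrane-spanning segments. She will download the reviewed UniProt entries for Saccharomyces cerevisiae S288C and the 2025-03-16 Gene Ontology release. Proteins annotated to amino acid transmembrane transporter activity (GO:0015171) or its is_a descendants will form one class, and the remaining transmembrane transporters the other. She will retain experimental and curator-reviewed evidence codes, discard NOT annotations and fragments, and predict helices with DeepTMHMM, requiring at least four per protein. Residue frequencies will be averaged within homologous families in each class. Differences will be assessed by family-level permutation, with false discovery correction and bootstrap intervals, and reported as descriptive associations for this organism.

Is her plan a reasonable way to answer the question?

Picture one of these helices sitting in its membrane. Most of its surface touches lipid or neighbouring helices, and only a few residues meet the substrate. Its composition therefore reflects its fold and its home membrane as well as its cargo. A mitochondrial carrier and a plasma membrane permease could differ for reasons unrelated to what they transport. That would undermine a claim about substrate recognition, but she is reporting descriptive associations in one organism, so the comparison still answers her question.

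Next we might worry about ancestry. Many yeast amino acid permeases are close relatives, and counting each separately would make one family's peculiarities look like a general rule. Averaging within families and permuting at that level deals with this. A family with members in both classes needs to stay linked during resampling, which is part of doing a family-level analysis properly. There will be few amino acid transporter families, so a null result may be weak, but her intervals should help show that.

Could proteins land in the wrong class? Following is_a descendants captures the specific amino acid activities, while discarding NOT annotations avoids treating a denial as support. Some unrecognised amino acid transporters may remain in the comparison group, but in such a well-curated organism we would expect that mainly to blur a difference modestly.

Finally, we only see the segments that the predictor recognises. DeepTMHMM can misplace helix ends or miss unusually polar helices, and the four-helix minimum could exclude some real transporters. However, the same rule applies to both classes, and it usefully removes soluble and small accessory subunits. It defines the population she is describing, and nothing stated suggests an error large enough to invalidate that description.

I am fairly confident that this is a reasonable way to answer the question, and she should go ahead as planned. The main remaining risk is limited sensitivity to small differences, which her cautious reporting already accommodates.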